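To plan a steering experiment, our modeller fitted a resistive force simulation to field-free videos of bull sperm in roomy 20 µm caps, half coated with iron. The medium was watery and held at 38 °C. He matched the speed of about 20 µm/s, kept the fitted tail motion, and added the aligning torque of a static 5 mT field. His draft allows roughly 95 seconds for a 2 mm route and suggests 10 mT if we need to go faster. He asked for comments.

The step to revise is keeping the fitted tail motion. With a prescribed beat, suppressing yaw buys only about 5% more speed. A living flagellum responds to restraint, and in caps like these the field can increase distance per beat by roughly 60% while frequency stays put. A changed waveform is the probable reason.

Use 1.6 × 20 = 32 µm/s for planning, or a little over a minute if the route is swum straight. Expect little more from 10 mT. A flattened cavity that locks the head is the more promising improvement, because it raises beat frequency.

This estimate rests on sparse evidence, so take three-second clips at about 500 frames per second with and without the field. Smooth positions over 0.1 seconds for speed v, read frequency f from tail curvature, and compare f and v/f. Confirm that one swimmer speeds up and slows down as the field is switched, and that empty caps stay still. Base the final timing on progress along the route, since tracks may spiral.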